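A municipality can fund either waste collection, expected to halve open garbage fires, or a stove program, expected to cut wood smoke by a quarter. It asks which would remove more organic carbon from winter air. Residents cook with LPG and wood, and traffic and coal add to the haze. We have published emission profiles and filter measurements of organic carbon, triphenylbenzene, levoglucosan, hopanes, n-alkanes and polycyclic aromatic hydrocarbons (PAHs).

Let G and B be garbage and wood carbon. Collection wins when 0.5G > 0.25B, or G/B > 0.5, so any inflation of G inflates its promised benefit.

A filter accumulates all sources, giving c = Fs + fg plus error. Here c lists marker concentrations, F holds the major sources' marker-to-carbon ratios, s their carbon contributions, f the LPG profile and g its carbon. Fitting F alone with fixed inverse-variance weights W shifts the answer by

Δs = (FᵀWF)⁻¹FᵀWfg.

Although g is small, the PAH entries of f can be very large. The garbage shift draws on all shared markers, so it need not vanish just because LPG emits no triphenylbenzene. Whatever the other profiles absorb never reaches the residuals. The fit can thus look equally good and assign more carbon while G rises by something like half, though that size is poorly established.

Base the decision on a fit containing LPG, borrowing a natural gas profile if required. Recalculate G/B without it, then with alternative garbage and wood profiles singly. If plausible runs containing LPG straddle 0.5, tell the municipality that the ranking is unresolved.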